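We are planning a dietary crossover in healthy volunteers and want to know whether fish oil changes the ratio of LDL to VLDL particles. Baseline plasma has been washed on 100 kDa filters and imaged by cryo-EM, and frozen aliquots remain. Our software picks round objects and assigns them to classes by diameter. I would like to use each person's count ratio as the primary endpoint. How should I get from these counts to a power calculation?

Replace the endpoint measurement before calculating power, because these counts mostly reflect what is visible. Washed 100 kDa retentate still carries enough antibodies, fibrinogen and albumin to obscure LDL in projection. Even good grids show only VLDL, occasional small vesicles and putative LDL. Your ratio will therefore run low, and differences in residual protein or ice thickness could imitate a dietary effect. More images will not remove that bias.

1. Measure LDL and VLDL particle concentrations by NMR on unfiltered aliquots.
2. Estimate the standard deviation of within-person differences in the log ratio from repeat blood draws, and use it in a paired power calculation.
3. Keep cryo-EM for describing VLDL, checking the picks by hand and flagging 18–25 nm objects as putative. Adhesion to carbon also prevents counts from serving as concentrations.

Switching to a 35 nm size exclusion column would clear the background but deplete your numerator, LDL. Nor is there an established correction factor, since the masking evidence is qualitative. You can check masking by spiking purified LDL equally into retentate and buffer.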